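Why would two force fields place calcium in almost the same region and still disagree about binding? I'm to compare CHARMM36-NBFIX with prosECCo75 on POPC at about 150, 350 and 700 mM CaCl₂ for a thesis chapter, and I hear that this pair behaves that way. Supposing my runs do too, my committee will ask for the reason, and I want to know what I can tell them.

I can state the effect firmly. NBFIX's pair-specific terms suppress direct calcium contact with POPC, so it binds far fewer ions than prosECCo75, while the density profiles differ only a little.

Why the profiles reveal so little remains unsettled. NBFIX does deplete calcium at the interface, particularly at higher concentrations, and a small depletion might be enough to remove many contacts. It's tempting to picture the displaced ions staying hydrated at the same depth, but that is unproven, and I won't present it as the mechanism.

What I can do is show where the ions sit in my own runs. In each frame, I'll sort calcium into ions within 0.325 nm of any phosphate or carbonyl oxygen and all the rest. Separate profiles for those groups, compared at matching bulk concentration, will show what each total curve contains.

The chapter will lead with contacting ions per lipid against bulk concentration. I'll follow that with the split profiles, offer depletion as a possible explanation, and base the binding conclusion on the counts.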